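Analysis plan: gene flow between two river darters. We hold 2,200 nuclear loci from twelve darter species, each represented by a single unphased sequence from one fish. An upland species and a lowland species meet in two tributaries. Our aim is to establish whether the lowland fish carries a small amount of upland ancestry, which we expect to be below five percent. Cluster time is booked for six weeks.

The natural first choice is a quick bpp fit of donor, recipient and one sister. We will not rely on it, because a weak signal from single sequences can change verdict with the species included and the other events modelled.

1. We will time a pilot, then launch twelve-species runs on a fixed tree, using two random halves of the loci and allowing days per run.
2. We will locate major exchanges elsewhere, fitting candidates in both directions with `thetamodel = linked-msci`. Candidates will include ancestral branches and sister pairs, since triplet summary tests miss the latter.
3. We will also fit several triplets, and sets of about five containing those exchanging lineages.
4. Every intermediate and full set will run with and without the major exchanges.
5. We will tabulate the introgression probability φ, its interval and B ≈ Prior(φ<ε)/Posterior(φ<ε) for each direction, using a uniform prior and ε=0.01, then 0.001.

We will claim introgression only if B stays above 100 throughout, twelve-species runs included. Conflicting verdicts will be reported as unresolved. This sensitivity is documented for only one event, so our table will show whether it affects darters.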